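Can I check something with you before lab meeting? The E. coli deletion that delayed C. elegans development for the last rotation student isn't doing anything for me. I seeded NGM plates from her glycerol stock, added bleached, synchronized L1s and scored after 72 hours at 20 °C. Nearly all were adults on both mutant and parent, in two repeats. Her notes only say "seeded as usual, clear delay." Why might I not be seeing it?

My best bet is that you're scoring too late. At 20 °C, N2 L1s reach adulthood in roughly 50 to 55 hours, so worms delayed by half a day or more can catch up by 72. Score at about 44, 48, 52 and 56 hours, using vulval morphology to separate L4s from adults, then check for first eggs. Three plates of about 50 worms per strain, scored blind, is a good start.

If the time courses overlap, I'd suspect the plates or seeding. Nutrients in peptone or carried over in LB can mask a metabolic deletion, and lawn age matters too. Ask her or whoever trained her about peptone, culture medium, lawn age and scoring time. Meanwhile, compare washed and unwashed cells at matched density, and try concentrated, washed cells on peptone-free NGM.

The other possibility is a mixed or wrong stock, or a suppressor that has taken over. Streak it out, on kanamycin if it's a Keio strain, and PCR a few colonies alongside the parent. PCR won't reveal a suppressor, so fall back on a fresh isolate from the original collection if nothing else works.

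At lab meeting, I'd say that you see no difference at 72 hours and are checking earlier stages. It's too soon to call this a failed replication.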